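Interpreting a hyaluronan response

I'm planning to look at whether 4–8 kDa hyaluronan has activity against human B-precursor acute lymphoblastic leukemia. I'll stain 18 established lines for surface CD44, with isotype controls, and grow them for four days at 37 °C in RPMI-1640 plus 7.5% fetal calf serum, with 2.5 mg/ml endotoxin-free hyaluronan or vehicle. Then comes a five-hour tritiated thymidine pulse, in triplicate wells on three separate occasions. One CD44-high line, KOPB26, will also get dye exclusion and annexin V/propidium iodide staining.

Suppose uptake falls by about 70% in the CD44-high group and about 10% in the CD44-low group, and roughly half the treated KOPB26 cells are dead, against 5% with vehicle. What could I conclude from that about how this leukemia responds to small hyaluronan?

The final count begins with the cells, and established lines have been selected for growth without marrow support. That adaptation could alter hyaluronan sensitivity. To create this whole pattern, however, it would have to confer sensitivity preferentially on CD44-high members of an 18-line panel. A quirk of one line cannot do that, so the concern limits extrapolation to patients without undermining the comparison.

The hyaluronan can remain dissolved, bind cells, or be internalised and degraded. At 2.5 mg/ml it adds only roughly 6–7 mOsm, mostly as counterions, to medium near 290 mOsm. Osmotic stress is therefore unlikely, while the vehicle control, absence of endotoxin and nearly unaffected CD44-low lines argue against general toxicity.

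The thymidine must then enter cells, be phosphorylated and reach DNA. Unincorporated or degraded label washes away at harvest, leaving a count that reflects both cell number and DNA synthesis. Reduced transport or dilution by unlabelled nucleotides could lower it without affecting growth, but neither would make half the KOPB26 cells die against 5% with vehicle. Cells that have already disintegrated escape staining, so that figure may understate cumulative death. Labelling changes are thus an unlikely main explanation.

The supported conclusion is that 4–8 kDa hyaluronan at 2.5 mg/ml strongly inhibits CD44-high B-precursor leukemia lines in culture while largely sparing CD44-low lines, and that cell death contributes substantially in KOPB26. The other sensitive lines could be dying, arresting or both, and a day-four annexin V/propidium iodide measurement does not establish the death pathway. Sensitivity tracks CD44 expression; knockout or blockade would test whether it requires CD44, and primary blasts would show how far the finding extends to patients' cells.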